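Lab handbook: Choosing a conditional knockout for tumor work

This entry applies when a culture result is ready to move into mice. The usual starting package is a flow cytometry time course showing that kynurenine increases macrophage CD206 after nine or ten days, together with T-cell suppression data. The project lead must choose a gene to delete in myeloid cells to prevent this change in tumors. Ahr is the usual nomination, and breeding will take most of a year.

1. Identify the active molecule before ordering animals. This slow response probably reflects quinolinate that macrophages produce from kynurenine, so deleting Ahr could leave it intact.

2. Test vehicle, kynurenine and quinolinate, starting both metabolites at 20 µM, with and without the kynurenine 3-monooxygenase inhibitor UPF648. This comparison governs the purchase. Conversion is implicated when only kynurenine loses activity.

3. Quantify cellular and secreted quinolinate by mass spectrometry, because failed inhibition can masquerade as direct kynurenine signaling.

4. Record CD206 and T-cell suppression near days six and ten. The product should lead its precursor, and a useful target must affect function.

5. If quinolinate bypasses an effective block, prioritize Kmo or Kynu, which encode converting enzymes. The downstream NMDA receptor/Foxo1/PPARγ route is less certain, as its receptor was assigned chiefly with drugs. Validate it by knockdown before breeding for it.

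6. If the cells make no quinolinate, or kynurenine withstands verified inhibition, test Ahr and other metabolic branches in culture. These now become the stronger candidates, although AhR could contribute under either outcome.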